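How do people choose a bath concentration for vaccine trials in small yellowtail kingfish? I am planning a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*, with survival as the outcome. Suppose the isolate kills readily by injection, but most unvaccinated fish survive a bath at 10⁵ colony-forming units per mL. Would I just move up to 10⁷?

Raising the concentration is the usual move, but intact kingfish show no consistent dose response to two-minute baths from 10⁴ to 10⁷ colony-forming units per mL. Some die, yet survival remains fairly high because the bacterium penetrates skin and mucus poorly.

Get ethical approval to anesthetize each fish and make one 1–2 mm scalpel cut on its tail before bathing. This makes mortality dose-dependent, as established for one isolate in 10 g fish, although bypassing the skin can miss protection acting there. Cut first, then select your concentration by titrating in unvaccinated fish from the same cohort.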